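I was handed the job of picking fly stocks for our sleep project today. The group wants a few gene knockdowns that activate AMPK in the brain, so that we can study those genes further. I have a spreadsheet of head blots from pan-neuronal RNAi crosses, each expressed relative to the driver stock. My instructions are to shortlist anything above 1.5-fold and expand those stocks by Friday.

What would a useless line score on this sheet? Possibly two or three, because neurons making a hairpin can show that much extra head phospho-AMPK with no gene targeted. The driver stock makes none. Our cutoff could therefore pass irrelevant genes, and retesting with second hairpins could pass them again.

I need a new denominator before I choose. I'll cross our driver to a luciferase hairpin, matched to the library in background, vector, hairpin type and site, plus three hairpins against genes unrelated to AMPK. I'll raise them with fresh candidate crosses, driver-only flies and undriven flies, then run common gels for phospho-AMPK, total AMPK and tubulin.

Luciferase over driver-only tells me what RNAi itself contributes. I can't just borrow a correction, since the evidence covers only one driver in male heads. Candidate over luciferase, tested and with its confidence interval, becomes the score.

I'll shortlist lines that stand well clear of the control hairpins and verify them with mutants. The others stay undecided. Friday will have to move.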